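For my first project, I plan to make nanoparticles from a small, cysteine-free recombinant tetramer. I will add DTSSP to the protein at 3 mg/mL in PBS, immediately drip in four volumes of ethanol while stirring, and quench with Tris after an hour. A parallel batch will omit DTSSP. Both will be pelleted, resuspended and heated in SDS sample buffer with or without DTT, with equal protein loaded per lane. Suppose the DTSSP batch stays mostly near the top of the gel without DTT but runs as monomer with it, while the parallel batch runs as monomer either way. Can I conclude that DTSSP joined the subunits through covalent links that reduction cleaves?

Material near the top of an SDS gel is protein that remains in large assemblies after heating in detergent. Covalent links would hold it there, but so could stubborn noncovalent aggregates, and 80% ethanol can certainly aggregate protein. The parallel batch, however, undergoes the same desolvation, pelleting and heating and runs as monomer without DTT. Ethanol treatment alone therefore does not explain the retained material.

Disulfides formed by the protein itself would also give large species that disappear on reduction. This protein has no cysteine, so the only disulfide available to join its subunits comes from the DTSSP spacer. Even if some spacers exchanged with one another, the resulting bridges would still be covalent, reducible and derived from DTSSP.

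A subtler possibility is that DTSSP attaches by one end, hydrolyses at the other, and makes the protein aggregate by altering its surface. Those aggregates would have to survive hot SDS yet dissolve when DTT trims the adducts. Hydrolysed adducts add negative charge and little hydrophobic bulk, so they offer no plausible basis for such resistance. Extensive hydrolysis or poor reaction in ethanol would instead leave monomer in the unreduced lane, contrary to the supposed result.

Finally, high-mass material could vanish from the reduced lane through sample loss, or represent only a trivial fraction of the preparation. Here equal protein is loaded, most of it is retained without DTT, and it reappears as monomer with DTT, which accounts for the protein. Since a small tetramer linked only internally should migrate well into a suitable gel, the pattern also points to links between tetramers, although it says nothing about particle size or native folding.

The conclusion follows, with little risk of misreading: DTSSP joined the subunits in the recovered material through covalent links that reduction cleaves. The experiment can go ahead as planned.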